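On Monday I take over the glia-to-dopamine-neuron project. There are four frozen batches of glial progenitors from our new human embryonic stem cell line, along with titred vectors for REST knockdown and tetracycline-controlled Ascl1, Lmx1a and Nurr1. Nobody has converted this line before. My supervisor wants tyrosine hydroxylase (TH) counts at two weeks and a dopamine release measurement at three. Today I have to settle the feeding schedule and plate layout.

The default would be NDiff227 with CHIR99021, SB431542, LDN193189, Noggin and valproate, but in glial progenitors it yields mostly TH-negative neurons. A TAU stain would never alert me to that.

My main condition will instead be Neurobasal plus B27 and our trophic mix, with all five additives gone. I anticipate on the order of ten times as many TH cells. I start 2 µg/mL doxycycline on day 1, never withdraw it, and leave glial medium on day 3. Could I hedge with a few days of CHIR99021? No, even that would reduce TH. I will save it for fibroblasts, which benefit from it in their own N2-based medium.

The line is new and the guidance only lightly tested, so each batch gets a grid: NDiff227, B27/Neurobasal and N2/DMEM/Neurobasal, each with the complete cocktail, without CHIR99021, or without any of it. I will judge by TH cells per well and TH among TAU neurons. Extra wells will cover DDC, potassium-evoked release on day 21, and Ki67 with GFAP, since some glia will go on multiplying.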